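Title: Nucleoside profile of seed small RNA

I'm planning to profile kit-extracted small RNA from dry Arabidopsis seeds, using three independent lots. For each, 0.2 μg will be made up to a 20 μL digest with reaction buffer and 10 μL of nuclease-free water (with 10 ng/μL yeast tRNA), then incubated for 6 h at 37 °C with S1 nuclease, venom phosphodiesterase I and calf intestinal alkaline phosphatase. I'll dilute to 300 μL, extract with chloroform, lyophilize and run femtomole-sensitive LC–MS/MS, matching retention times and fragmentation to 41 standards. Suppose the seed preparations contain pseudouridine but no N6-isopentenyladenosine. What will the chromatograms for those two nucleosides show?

From the seed RNA alone, you would expect a pseudouridine peak and a flat trace for N6-isopentenyladenosine (i6A). That assumes nothing else in the digest supplies nucleosides, and your water does. Ten microlitres at 10 ng/μL adds 100 ng of yeast tRNA to 200 ng of sample, making a third of the RNA yeast.

Yeast tRNA is rich in pseudouridine, and some species carry i6A at position 37. You are adding roughly 4 pmol of tRNA, so if about one molecule in ten carries it, digestion will release a few hundred femtomoles of i6A. Even with some loss into chloroform, that should be detectable. It will match the standard in retention time and fragmentation, and recur in all three lots.

Use carrier-free water and run a reagent-only digest alongside. As written, both chromatograms will show peaks: pseudouridine from seed and yeast together, and i6A from the yeast carrier.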